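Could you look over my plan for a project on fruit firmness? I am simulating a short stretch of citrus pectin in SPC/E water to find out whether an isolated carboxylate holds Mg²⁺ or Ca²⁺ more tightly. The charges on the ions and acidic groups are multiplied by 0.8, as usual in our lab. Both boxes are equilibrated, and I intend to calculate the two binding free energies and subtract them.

Calibrate each ion against acetate first. A shared factor of 0.8 can describe Mg²⁺ acceptably while underbinding Ca²⁺, so your subtraction could show a false Mg²⁺ preference of about 3 kJ/mol. Start at 0.80 for Mg²⁺ and 0.85 for Ca²⁺, scaling the partner's charges too and keeping each box neutral. Adjust until the standard binding free energies fall within the experimental acetate ranges. Then run pectin, and claim a preference only if it clearly exceeds acetate's. These factors come from acetate alone, so also check them against measured sugar acid affinities.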